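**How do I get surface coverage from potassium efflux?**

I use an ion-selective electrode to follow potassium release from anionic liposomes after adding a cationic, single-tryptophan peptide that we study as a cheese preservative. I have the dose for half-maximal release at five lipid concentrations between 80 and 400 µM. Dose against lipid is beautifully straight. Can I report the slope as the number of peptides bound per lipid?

**Best answer**

Measure the free peptide by tryptophan fluorescence first. Your electrode records efflux, just as a dye assay does, so even a perfect line gives only apparent binding. Partition coefficients obtained that way can exceed fluorescence values severalfold. The evidence is narrow, so test this instead of applying a correction.

Match your efflux concentrations, buffer, temperature and incubation time. Excite stirred samples at 280 nm, collect full spectra and subtract liposome blanks. Fit a known concentration of peptide in buffer with one log-normal band. Then fit each sample with two, fixing the free band's position and width and letting everything else vary.

Free peptide F is the reference concentration times the sample-to-reference ratio of free-band amplitudes. With total peptide P and lipid L, coverage is x = (P − F)/L, and the partition coefficient is K = xW/F, where W is water, about 55.3 M.

Check that the bound band is blue-shifted, and look for aggregation by light scattering. Interpolate between conditions, because K can rise and fall with either concentration.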